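Can preparing a sample remove the thing you wanted from it? Baculovirus, a laboratory delivery vehicle, can carry protein beneath its loose envelope. Filtering a concentrated stock can sharply reduce protein delivery, probably by shearing that envelope, while gene delivery stays nearly normal.

Macrophages lifted from a dish by long, warm digestion with Accutase stain weakly for the surface marker CD11b. The enzymes probably cut the marker along with the cells' attachments, so the cells seem to have made less of it. In both cases, routine handling takes an unnoticed toll on something exposed.

**Exercise**

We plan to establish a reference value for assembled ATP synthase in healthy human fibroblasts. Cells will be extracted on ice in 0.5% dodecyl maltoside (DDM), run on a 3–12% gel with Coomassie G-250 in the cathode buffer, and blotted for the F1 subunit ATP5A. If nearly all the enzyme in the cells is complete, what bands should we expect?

**Solution**

The complex must survive separation to be counted. Like the filter and the digest, a separation can disturb whatever is least secure. Here the known culprit is Coomassie, which can detach the F1 head from the membrane sector, Fo. Expect holoenzyme near 610 kDa, and possibly F1 near 390 kDa that was never free in the cells. The reference value could be too low, by an unpredictable amount.

Set the value by high-resolution clear-native PAGE. Keep Coomassie out of samples and buffers, and supply charge with 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer. Run at 4°C, and divide holoenzyme signal by total ATP5A signal for a semi-quantitative estimate. Healthy cells should then show little or no free F1.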